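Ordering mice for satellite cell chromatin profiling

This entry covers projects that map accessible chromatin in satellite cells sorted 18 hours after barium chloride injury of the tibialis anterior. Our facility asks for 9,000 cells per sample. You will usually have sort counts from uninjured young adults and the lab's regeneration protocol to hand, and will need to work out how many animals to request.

1. Specify 10 µL of 1.2% barium chloride. The 50 µL used for regeneration kills far more satellite cells and delays division, distorting early profiles despite normal later recovery.
2. Do not budget from uninjured counts, because even 10 µL roughly halves them.
3. Divide cells needed by a cautious yield, since recovery varies widely. Assuming 1,800 per muscle, 9,000 cells requires five muscles. Multiply by sample number and divide by muscles injured per mouse.
4. Confirm the yield in an 18-hour pilot before ordering, because this allowance rests on limited evidence from young mice.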